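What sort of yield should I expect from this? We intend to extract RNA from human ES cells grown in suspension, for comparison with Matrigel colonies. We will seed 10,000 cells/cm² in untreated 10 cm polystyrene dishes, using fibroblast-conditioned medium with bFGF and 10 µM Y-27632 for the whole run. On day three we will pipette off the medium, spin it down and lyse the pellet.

Your harvest samples just one compartment, on the assumption that the vessel leaves cells nowhere else to go. But whether cells stick is decided jointly by the surface, the medium and their own state. When a supplement changes that state, most of the population can end up in the compartment you discard.

Here the supplement is Y-27632, and the discarded compartment is the dish floor. I would expect a meagre pellet, drawn from an unrepresentative minority. You could mistake the low yield for poor survival, or report that minority's RNA as the response to suspension.

With conditioned medium and sustained 10 µM inhibitor, sparsely plated human ES cells attach to untreated polystyrene and keep self-renewing, largely apart from one another. ROCK inhibition loosens their myosin II-dependent junctions. How it allows attachment is unsettled, though the medium probably provides attachment factors.

Look at the plastic before harvesting, where you should find compact cells with large nuclei. If you lyse those, label the sample as dispersed adherent cells. If you need floating aggregates, seed about ten million cells per untreated dish in unconditioned medium without inhibitor. Those will be embryoid bodies, so allow for differentiation when comparing their RNA with that of colonies.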